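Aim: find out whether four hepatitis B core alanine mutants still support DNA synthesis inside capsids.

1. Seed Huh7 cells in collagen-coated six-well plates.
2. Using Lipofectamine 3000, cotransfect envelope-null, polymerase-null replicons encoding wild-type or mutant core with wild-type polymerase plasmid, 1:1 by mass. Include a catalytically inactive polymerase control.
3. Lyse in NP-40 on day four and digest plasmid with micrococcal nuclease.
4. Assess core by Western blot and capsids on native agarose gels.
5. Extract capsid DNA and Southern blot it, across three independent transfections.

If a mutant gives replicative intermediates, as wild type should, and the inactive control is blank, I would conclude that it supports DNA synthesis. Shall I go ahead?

Since the conclusion rests on a positive Southern signal, I am looking for ways a defective core mutant could still produce one.

Residual plasmid is the obvious candidate, because transfected DNA can partly survive nuclease treatment. However, the inactive polymerase control receives comparable input DNA and processing, so it should reveal that background. Southern blotting also separates plasmid from the characteristic single-stranded and partly double-stranded intermediates. A blank control alongside the expected pattern makes carryover unlikely.

Rescue by wild-type core would be more deceptive, because that control would remain blank. Could anything supply it? Huh7 cells carry no hepatitis B genome, and each replicon encodes only its own version of core. The polymerase reading frame overlaps just the end of the core gene, so a polymerase expression plasmid cannot make an assembling core protein. Recombination might repair a mutation within that overlap, but such rare events are unlikely to give a clear Southern signal, and without envelope there is no spread to amplify them.

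The same overlap could let a core mutation alter polymerase, but supplying wild-type polymerase separately removes that ambiguity. Polymerase prefers to package the RNA that encoded it, so yields may be lower in this arrangement, though the wild-type sample will show whether they are adequate.

Finally, fragile mutant capsids might admit nuclease and lose DNA they had made. That would complicate a blank or weak lane, but cannot create a positive one. Likewise, a mutant might make minus strands without completing relaxed circular DNA, yet your claim is only that it supports DNA synthesis, which would still hold.

I would go ahead as planned. With replicative intermediates in the mutant and wild-type lanes and a blank inactive control, I am fairly confident that the risk of your conclusion being wrong is low.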